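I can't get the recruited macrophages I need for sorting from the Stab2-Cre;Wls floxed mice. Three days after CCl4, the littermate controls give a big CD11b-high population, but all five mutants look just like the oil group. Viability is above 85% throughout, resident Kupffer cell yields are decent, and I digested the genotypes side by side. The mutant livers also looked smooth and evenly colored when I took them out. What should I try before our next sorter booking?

Your mutants most likely had little or no liver injury. Stab2-Cre deletion of Wls blocks Wnt secretion from liver endothelium, and pericentral hepatocytes need those Wnts for normal expression of CYP2E1, the enzyme that activates CCl4. Without necrosis, there is little to recruit monocytes. The smooth livers fit this, while good viability, decent Kupffer yields and parallel digests argue against a preparation problem.

Protection may vary with driver and dose, so before the booking, run H&E on any saved tissue and ALT on any serum, ideally from 24 to 48 hours after dosing. Also stain oil-treated mutant and control livers for CYP2E1 and glutamine synthetase. Expect little glutamine synthetase and a narrowed CYP2E1 band. A few positive layers can remain in protected mice, so let ALT and necrosis decide. Five failed injections confined to one genotype are unlikely unless the mutants were dosed separately.

If they are uninjured, change the design, because more CCl4 is unlikely to give you matched damage. To keep CCl4, use Cdh5-CreERT2;Wls floxed mice and dose first, while zonation is normal, then give tamoxifen on three consecutive days. Treat Cre-only controls identically, include both genotypes without CCl4 and confirm similar day 2 ALT. Sort on days 3 to 5, checking deletion, which may be incomplete early on.

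With your current mice, change the injury. Acetaminophen and thioacetamide also rely on CYP2E1, so avoid those. I would pilot 0.1% DDC diet for one to two weeks, which recruits macrophages through a cholestatic, periportal injury. If you need acute necrosis, partial hepatic ischemia and reperfusion avoids bioactivation, with about 60 minutes of ischemia and harvest at one to three days. Allyl alcohol is a nonsurgical, periportal option, though its dose window is narrow. Any of these needs to be on your animal protocol, and both genotypes should get the same model, since the macrophages will differ from those after CCl4.

Try two or three mice per genotype, checking ALT, histology and an analyzer run with CD45, CD11b, F4/80, Ly6C, Ly6G and TIM4, and move the booking if that cannot be done in time. Excluding Ly6G-positive cells keeps neutrophils out of your CD11b-high gate.

Should the mutants turn out to have normal necrosis, you may have a real recruitment defect. In that case, check blood monocytes and liver Ccl2, and sample days 1, 2 and 4 for a shifted peak.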